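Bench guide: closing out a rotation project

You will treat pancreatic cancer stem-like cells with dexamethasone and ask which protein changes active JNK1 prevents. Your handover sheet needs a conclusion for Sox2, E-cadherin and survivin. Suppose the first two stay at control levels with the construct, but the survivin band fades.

Writing "survivin uses another pathway" would overlook JNK2, on which survivin mainly depends in these cells.

1. Knock down JNK1 and JNK2 in separate wells, because one construct cannot reveal how they share the work.
2. Include nontargeting siRNA to control for transfection.
3. Blot both isoforms to show selective depletion, and all three outputs to assign each one. Expect Sox2 and E-cadherin to follow JNK1, and survivin JNK2.
4. Record those dependencies, and list active JNK2 under dexamethasone as the first experiment for your successor to try.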